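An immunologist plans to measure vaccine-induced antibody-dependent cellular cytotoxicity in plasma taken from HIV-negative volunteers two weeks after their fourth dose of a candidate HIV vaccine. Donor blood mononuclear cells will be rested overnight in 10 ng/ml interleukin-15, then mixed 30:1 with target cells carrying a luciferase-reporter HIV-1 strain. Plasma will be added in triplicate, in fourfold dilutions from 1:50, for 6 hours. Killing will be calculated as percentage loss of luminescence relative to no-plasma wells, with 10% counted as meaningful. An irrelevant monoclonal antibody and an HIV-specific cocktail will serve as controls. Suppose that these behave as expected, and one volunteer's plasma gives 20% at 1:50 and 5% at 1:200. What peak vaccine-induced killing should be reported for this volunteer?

Consider a natural killer cell in this assay. After a night in interleukin-15 it is primed to kill, and it then spends six hours beside infected targets. At 1:50 it is also bathed in roughly 200 µg/ml of the volunteer's IgG, along with other plasma components. It responds to antibody coating a target whether or not vaccination induced that antibody. The target, meanwhile, dims if plasma impairs its viability or reporter expression. Cells in no-plasma wells experience none of this.

Could such background matter? Just over ten percentage points would take the result below the threshold, which is plausible in 2% plasma and varies between people. The fall to 5% at 1:200 fits either a weak specific response or a background effect being diluted out. Plasma could also raise luminescence and conceal some killing. Neither antibody control contains this volunteer's plasma, so neither settles the matter.

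No vaccine-induced peak can yet be reported, only an uncorrected 20% loss of luminescence at 1:50. The volunteer's pre-vaccination plasma should be run alongside, with the same effectors, and subtracted at each dilution. The largest difference is the peak to compare with 10%. For example, a 15% baseline at 1:50 would leave only five points there.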